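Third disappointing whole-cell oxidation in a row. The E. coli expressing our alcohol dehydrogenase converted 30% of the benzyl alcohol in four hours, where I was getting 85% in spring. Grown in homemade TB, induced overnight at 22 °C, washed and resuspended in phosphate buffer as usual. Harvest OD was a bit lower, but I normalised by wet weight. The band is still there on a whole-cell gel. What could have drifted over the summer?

My best bet is drift in your TB, given the lower OD. A whole-cell band doesn't prove the enzyme is active.

1. New or damp yeast extract or tryptone, or different water, can change nutrient and metal supply. Try fresh ingredients, 2 mM magnesium sulfate and, for a zinc enzyme, 0.1 mM zinc sulfate.
2. A warm shaker can make the enzyme insoluble. Log its overnight temperature and try 18 °C.
3. Poor aeration slows NAD+ regeneration. Keep reaction flasks 10% full.
4. Old benzyl alcohol accumulates inhibitory benzaldehyde. Try a fresh bottle.

Grow a fresh transformant in yours and commercial TB, comparing conversion, soluble band and lysate activity with added cofactor. Recovery only in commercial TB implicates the medium, and in both, your inoculum. Active lysate with poor conversion suggests regeneration, for which coexpressing NADH oxidase is the fallback.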